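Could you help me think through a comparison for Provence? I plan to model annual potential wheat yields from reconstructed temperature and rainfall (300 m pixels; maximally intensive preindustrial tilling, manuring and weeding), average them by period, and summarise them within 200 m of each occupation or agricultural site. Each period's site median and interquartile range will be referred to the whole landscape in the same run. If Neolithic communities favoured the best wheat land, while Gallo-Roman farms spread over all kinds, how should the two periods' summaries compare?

The comparison depends on where sites fall within each period's landscape distribution, so the first concern is whether assuming maximal intensity changes that position. Neolithic practice may have yielded much less than the model allows. As a rough illustration, however, raising poor and good land from 0.5 and 0.8 tonnes per hectare to 1.5 and 2.4 triples the harvest without changing any site's percentile. Even an unequal response preserves percentiles, provided better land remains better. To create or conceal a settlement shift, management would have to reorder the land substantially or bring nearly all of it to the same ceiling.

Such a ceiling is unlikely in Provence. Manuring and weeding relieve nutrient shortage and competition, but leave drought and cold. Wheat needs roughly 400 to 500 mm of water, comparable to growing-season rainfall in the drier areas, while 500 m of elevation lowers temperature by about 3 °C and shifts development by weeks. These differences should persist under intensive management, and water limitation may become more pronounced. Similar pixels may exchange ranks, but the best and worst land are unlikely to do so.

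Spatial smoothing is a smaller concern. A 200 m circle covers about 13 hectares against 9 for a pixel, so each site averages only a few neighbouring cells. That would obscure tiny favourable patches, but retain the kilometre-scale contrasts that relief and climate produce.

The Neolithic median should therefore lie well above its landscape median, with a relatively narrow interquartile range towards the top of the distribution. The Gallo-Roman median should lie near its landscape median, with a wider interquartile range resembling that of the landscape. Expressing both as landscape percentiles makes the contrast clearest, since climate also changes between periods. The result describes selection of land by wheat potential and does not imply larger actual Neolithic harvests.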